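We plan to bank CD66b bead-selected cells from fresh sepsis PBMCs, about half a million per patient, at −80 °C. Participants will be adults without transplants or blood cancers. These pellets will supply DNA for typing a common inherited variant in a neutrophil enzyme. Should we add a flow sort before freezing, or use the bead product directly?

Your cells are defined by one surface marker during severe illness, when markers can cross their customary lineage boundaries. Indeed, sepsis preparations like yours can contain CD66b-low CD14⁺ monocytic cells beside the CD66b-high granulocytic ones, all counted as CD66b-positive. Anyone measuring expression or function needs CD14 staining to avoid assigning one population's properties to the other.

That error requires the populations to differ in what is measured. You are reading an inherited variant, which is the same in a patient's monocytes and granulocytes, whichever makes the enzyme. Any mixture gives the same call. Freeze the bead product directly, then extract and genotype as usual.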